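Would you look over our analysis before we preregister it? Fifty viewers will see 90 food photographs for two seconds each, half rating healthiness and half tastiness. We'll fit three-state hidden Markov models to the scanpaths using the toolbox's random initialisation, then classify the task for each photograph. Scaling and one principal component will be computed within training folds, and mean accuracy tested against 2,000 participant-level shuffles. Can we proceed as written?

Reviewers usually ask first about preprocessing leaking test data, which you have dealt with by keeping it inside the folds.

I would look earlier, where a step involving chance happens only once. All later repeats carry its outcome forward, so they understate how much the answer could move. People sizing long DNA repeats meet this when one PCR gives peaks that another doesn't, possibly because few templates amplify. Remeasuring the first product would never alert them.

Your model fitting is that single reaction. All 2,000 shuffles reuse its output, so you might publish a convincing task effect, or abandon a real one, on the strength of one start.

With two-second scanpaths, the seed can decide whether classification is significant, and averaging over 90 photographs won't protect you. Amend the registration to name at least ten seeds, with all fitting, cross-validation and shuffling repeated under each. State that you will check shuffled accuracy against the theoretical 50%, report every seed's mean and median accuracy, chance level and p-value, and call the result fragile if significance varies among them.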